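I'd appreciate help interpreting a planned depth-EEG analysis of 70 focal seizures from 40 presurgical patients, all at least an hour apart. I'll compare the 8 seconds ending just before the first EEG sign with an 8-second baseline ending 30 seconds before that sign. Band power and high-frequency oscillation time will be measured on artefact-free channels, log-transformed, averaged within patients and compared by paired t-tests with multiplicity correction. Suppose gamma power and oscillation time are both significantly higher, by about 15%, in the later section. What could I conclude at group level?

Let's draw the timeline first. Our baseline runs from 38 to 30 seconds before onset, and our later section covers the last 8 seconds. Only 22 seconds separate them, so medication, electrode condition and time of day are effectively matched.

Could a patient wake or doze off in that gap? Certainly, and both gamma and high-frequency oscillations depend on vigilance. But to explain our result, we would need transitions in a consistent direction in a substantial share of 40 patients. Ordinary drift over such a short interval is uncommon and goes both ways, mostly adding noise. Waking also tends to raise gamma while reducing epileptic oscillations. An arousal consistently tied to onset could occur in some sleep-related seizures, but it might itself be part of the lead-up, and is unlikely to explain the whole group.

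We should also ask whether the two measures are independent evidence. Sharp spikes or subtle early ictal activity can contribute to both, and a few such events could matter at 15%. Looking at the raw traces will tell us what form the activity takes, although either would still be a real change before the marked onset.

So we can conclude that, on average across these patients, gamma power and time spent in high-frequency oscillations are modestly higher in the last 8 seconds before visible onset than about half a minute earlier. That supports a change in brain activity preceding the first recognised EEG sign. It doesn't establish that the change causes seizures, occurs in every patient or can predict individual seizures.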